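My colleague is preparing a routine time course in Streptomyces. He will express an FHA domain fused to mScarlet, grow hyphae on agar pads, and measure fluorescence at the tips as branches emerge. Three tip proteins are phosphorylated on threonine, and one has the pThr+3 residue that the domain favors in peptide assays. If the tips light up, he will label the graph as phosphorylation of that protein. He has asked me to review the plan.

The peptide match does not justify that label. In pneumococcus, the OdhI FHA signal depends on one substrate, residues outside the motif contribute, and swapping motifs weakens recruitment without redirecting it. In Streptomyces, treat the match as a clue. Make three strains, each with one candidate's phosphoacceptor threonines changed to alanine, and confirm by anti-phosphothreonine blot that the other two proteins remain phosphorylated. Image them beside wild type. Expect loss of a dominant site to erase most tip fluorescence while the other mutations change little. He should label the graph as dependent on the site whose removal erases the signal.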